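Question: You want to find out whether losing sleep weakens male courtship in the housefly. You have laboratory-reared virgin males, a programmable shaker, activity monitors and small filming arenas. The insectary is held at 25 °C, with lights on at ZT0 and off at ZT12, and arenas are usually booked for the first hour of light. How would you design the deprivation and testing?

Model answer: The routine invites a single overnight treatment followed by a test at daybreak. In any animal with daily rhythms, such a snapshot may catch an hour when performance withstands a moderate challenge, and so understate what a longer or later one would do.

Fruit flies give grounds for suspicion. Their males court nearly normally after shaking from ZT12 to ZT0, less after ZT16-ZT4, and far less after sixteen hours. A masking effect of dawn arousal is possible but untested. Houseflies may differ, but one negative morning could wrongly close the question.

I would first use the monitors to find a shaking strength that disrupts sleep while leaving males able to walk. I would then try four windows, ZT12-ZT0, ZT16-ZT4, ZT8-ZT0 and ZT12-ZT4, starting at 15 seconds per minute. Each group would be tested 30 minutes after stopping, beside undisturbed males.

For any window that lowers courtship, I would add a control with half the window, twice the shaking per minute and the same end time. If prolonged sleep loss causes the deficit, these equally shaken males should court more.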